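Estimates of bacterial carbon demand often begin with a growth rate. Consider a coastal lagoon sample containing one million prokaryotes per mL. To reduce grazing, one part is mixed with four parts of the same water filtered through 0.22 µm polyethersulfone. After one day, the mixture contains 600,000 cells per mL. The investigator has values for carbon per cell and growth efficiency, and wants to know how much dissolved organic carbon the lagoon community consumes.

The usual calculation starts the culture at 200,000 cells per mL, which wrongly credits cells already in the diluent to growth. Roughly a tenth of coastal prokaryotes pass such filters, with the share depending on membrane material.

The starting abundance should be N₀ = N × [D + (1 − D) × f], where N is the original abundance, D is the whole-water fraction and f is the fraction passing. Taking f = 0.12 for polyethersulfone gives 296,000 cells per mL. Growth is then ln(600,000/296,000), or about 0.7 per day, compared with the nominal 1.1.

Carbon demand equals growth rate times lagoon biomass, divided by growth efficiency. The uncorrected demand would therefore be more than 50% too high. Repeat the calculation with f = 0.09 and 0.15 to show its sensitivity.

These defaults rest on sparse coastal data, so whenever possible, divide a filtrate count by the whole-water count to check f, and count the mixture at time zero. The passing cells are also smaller and taxonomically different, so the culture only approximates the lagoon community.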